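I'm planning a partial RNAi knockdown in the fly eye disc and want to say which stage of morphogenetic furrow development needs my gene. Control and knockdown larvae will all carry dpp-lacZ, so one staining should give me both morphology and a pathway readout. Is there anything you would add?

All your knockdown larvae carry the reporter, so any interaction will look like the knockdown's own effect. One dpp-lacZ line turns the poor furrow progression of partial Cdc16 knockdown into no furrow, although reporter-only controls still form one. Your gene may or may not behave likewise.

Raise knockdown siblings with and without dpp-lacZ at one temperature, leaving the defect room to worsen. Compare furrow presence and Elav staining. A consistent difference implicates the reporter or something inherited with it. Name the affected stage from the reporter-free discs.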